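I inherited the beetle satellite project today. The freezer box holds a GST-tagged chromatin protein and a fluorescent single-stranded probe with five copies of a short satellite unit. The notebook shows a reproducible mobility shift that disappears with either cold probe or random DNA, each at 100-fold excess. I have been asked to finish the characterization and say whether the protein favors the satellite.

My first impulse is to write "nonspecific," but would a selective protein have looked different? If protein is limiting and probe saturating, the surviving fraction is roughly 1/(1 + x/r), with x the competitor excess and r its Kd relative to the probe's. Even a twentyfold preference would leave only a sixth of the band. Worse, nobody tested the opposite strand, and no titration of random DNA can tell me whether that is the real target. I need direct affinities.

First, I'll order each strand separately, prepare the duplex, and include scrambles matched in length and composition. This choice matters most.

Second, I'll vary the number of units within a constant length until binding levels off, because a lone unit could give a false negative.

Third, I'll capture the biotinylated DNAs for surface plasmon resonance at about 60 response units each. I'll run a blank, then 50, 100, 200, 400 and 800 nM protein, with three minutes of association and ten of dissociation, moving the range as needed to bracket each Kd.

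Fourth, I'll fit equilibrium responses to R = Rmax × P/(Kd + P), where P is protein concentration. If simple kinetics fit, koff/kon will also do. Preferences will be ratios of apparent Kd values, since repeats present several sites. Anything too weak to fit gets only a lower bound on Kd.

Fifth, I'll confirm that GST alone doesn't bind and that a binding-site mutant, if we have one, binds less. Should chip and gel disagree, I'll redo the gel with the tightest binder, subsaturating protein and graded competitor. Buffer or immobilization could also contribute.

The evidence that gels miss strong selectivity is thin, so I may well find similar affinities throughout. Neither outcome would establish targeting in beetle cells. For now I'll record that it binds DNA, accepts unrelated DNA in excess, and has an undetermined preference.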